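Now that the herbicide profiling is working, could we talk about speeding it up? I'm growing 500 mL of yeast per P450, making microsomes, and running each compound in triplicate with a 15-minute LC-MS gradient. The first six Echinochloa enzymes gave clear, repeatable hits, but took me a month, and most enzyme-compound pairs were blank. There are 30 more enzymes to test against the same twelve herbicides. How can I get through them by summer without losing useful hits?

Switch to a whole-cell screen in deep-well plates for the herbicides that work in it, and save microsomes for the rest and for measuring rates. Run triplicates only on hits. Most of your month is going into careful measurements of blanks.

Grow and induce 2 mL cultures in 24-well deep plates with breathable seals and vigorous shaking, then add herbicide at about 10 to 20 µM, keeping solvent below 1%. After 24 hours, add an equal volume of acetonitrile, spin and inject. Use two independent transformants per enzyme, with empty vector and, where available, a known active enzyme for each herbicide in every batch. A control on one herbicide can't validate a blank on another.

I'd feed the herbicides singly and pool the extracts in threes or fours afterward, so compounds can't inhibit each other's turnover. Pools of four give you 180 injections plus controls, or about a day on a five-minute gradient with a short C18 column. Keep compounds with overlapping parent or product masses apart. Score product formation, usually +16 or −14 plus any other known dealkylations, because weak activity disappears in the noise of parent depletion.

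Before committing, spend a week running your first six enzymes through the new format. If it recovers your weakest useful hits for each herbicide, carry on. If a herbicide drops out, inject its extract unpooled to check for dilution or ion suppression. If it's still missing, suspect uptake: medium buffered near pH 5 to 5.5 may help weak acids enter, though some sulfonylureas hydrolyze in acid, so watch the empty vector. Any stubborn compounds can stay on microsomes, made in parallel from 50 to 100 mL cultures and screened once. If nicosulfuron is on your list, start it there, since intact cells can miss it entirely.

Microsomes can also miss turnover that cells reveal, as with pinoxaden and clodinafop, so keep repeatable cell-only hits and run herbicides lacking a positive control in both formats.

At ten enzymes a week, starting with the closest relatives of your hits, expect about a month including validation, then another for confirmation. Freeze a pellet of each induced strain as you go, so you can check expression in any that come up blank on all twelve. Even if they're expressed, try both formats before calling them inactive.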